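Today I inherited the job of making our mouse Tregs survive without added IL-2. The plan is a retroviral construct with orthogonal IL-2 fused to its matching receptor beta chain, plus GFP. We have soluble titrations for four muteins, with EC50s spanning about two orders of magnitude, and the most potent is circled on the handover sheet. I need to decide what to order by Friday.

That circle marks the best mutein to pipette into medium. Permanently attached to its receptor, it could leave cells looking starved while a feeble one sustains them. Nor can I assume tethering equalizes everything, since local concentration says nothing about how long the receptor lasts. Tight binding might hasten degradation, though that is untested.

I'll order all four, each on glycine-serine and CD25-derived linkers spanning the modeled gap, because linker preference varies by ligand. My provisional bet is on the weak end.

After withdrawing IL-2, I'll stain phospho-STAT5 at 15–18 hours post-transduction and on day three, alongside starved and fed controls. GFP-negative neighbors will reveal spillover. One positive stain could pass a dud, so the deciding number is the GFP-positive fraction on withdrawal day five divided by that on day one, backed by Bcl-2 and dye dilution.

The winner must still respond to native IL-2 and related gamma-chain cytokines, and stay confined to Tregs. Evidence for reversed rankings is narrow, so the circled mutein gets a fair run too.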